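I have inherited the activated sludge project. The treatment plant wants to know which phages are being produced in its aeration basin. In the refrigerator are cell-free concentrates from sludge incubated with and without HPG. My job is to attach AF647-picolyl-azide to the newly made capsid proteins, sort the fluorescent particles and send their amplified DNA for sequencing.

My instinct is to click for half an hour to spare the DNA. But I cannot sequence a phage that the sorter never sees, and a capsid holds far less protein than a cell. Detection has to come first. Six hours without oxygen, using very little dye, can give brighter particles on a cleaner background and still leave amplifiable DNA.

I will wash the concentrates into PBS and sparge all solutions with argon to keep the copper active. Each fresh 250 µL reaction gets 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of sodium ascorbate and aminoguanidine, and only 0.1 µM dye. The nearly full, closed tubes will spend those six hours in a drawer at room temperature. After washing on 100 kDa filters and adding SYBR Gold, I will refrigerate them and sort within 12 hours, gating above the matching no-HPG control.

These conditions come from seawater, and sludge may behave differently. I will therefore include a 30-minute pair and compare separation at fixed settings, then contig recovery at equal particle counts and read depth.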